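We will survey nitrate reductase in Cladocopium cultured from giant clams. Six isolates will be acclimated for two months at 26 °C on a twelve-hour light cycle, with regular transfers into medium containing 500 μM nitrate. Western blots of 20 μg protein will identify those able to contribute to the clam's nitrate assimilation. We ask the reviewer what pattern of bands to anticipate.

This design infers an ability from the quantity of a protein after long acclimation. Fully adjusted cells, however, may hold much less of an enzyme than cells responding to something new. Symbiodinium and Breviolum show little or no nitrate reductase during steady growth on nitrate, probably because an undetectable amount is enough. I cannot be sure of Cladocopium, but I would anticipate mostly faint or empty lanes, varying between repeats. The survey would then undercount nitrate users.

No isolate should be scored negative, nor the assay blamed, on a blank from replete cells. Pilot an induction with three cultures of one isolate. Retain replete samples, withhold nitrogen for four days, take a baseline, and add back 500 μM nitrate without ammonium at roughly 150 μmol photons per square metre per second. Extract after three and six hours, and include purified plant enzyme on the blot. If my suspicion is right, a band near 110 kDa should rise relative to cytochrome f. Survey all six under the conditions that give that rise, and reserve claims about assimilation for activity or isotope measurements.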